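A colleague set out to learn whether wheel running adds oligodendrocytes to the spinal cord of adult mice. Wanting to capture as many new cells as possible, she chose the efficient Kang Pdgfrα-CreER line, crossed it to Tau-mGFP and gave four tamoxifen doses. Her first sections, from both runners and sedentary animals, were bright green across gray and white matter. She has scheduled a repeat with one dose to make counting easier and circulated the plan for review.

She should repeat the tracing with the less efficient Rivers Pdgfrα-CreERT2 line. Kang, though specific with Rosa26-YFP, can give widespread, seemingly nonspecific Tau-mGFP labeling that persists with one dose. The evidence is sparse and the mechanism unproven, so she should first check for distinct cells at days 7 and 30, including vehicle-treated and Cre-negative mice. PDGFRα staining is essential, since some green cells will still be progenitors. Her Kang stock, without Tau-mGFP, can then confirm any running effect through the density of cells positive for both EdU and CC1.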